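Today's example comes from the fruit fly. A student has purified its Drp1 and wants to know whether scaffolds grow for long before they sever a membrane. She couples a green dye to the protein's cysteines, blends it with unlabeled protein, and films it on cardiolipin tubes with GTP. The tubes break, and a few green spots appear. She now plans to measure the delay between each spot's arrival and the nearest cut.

Ask yourselves which molecules did the cutting. The unlabeled ones could have done it all, leaving her green spots unrelated to the working scaffolds.

She must therefore examine the probe on its own. She measures phosphate release from GTP with and without cardiolipin liposomes, divides the first rate by the second, and does likewise for wild type. A ratio near one means she discards the probe. She compares the absolute rates as well. Then she gives the probe ten minutes alone on tubes, washes, and looks for retained fluorescence.

Surely a small dye is harmless? In human isoform 3, Alexa 488 maleimide can virtually erase lipid stimulation. BODIPY-FL iodoacetamide can retain it, though the protein may aggregate. GFP does harm at either end, yet a C-terminal monomeric EGFP fusion works when mixed equally with unlabeled protein.

Laboratories get conflicting results even with the human protein, so she must compare fly probes under her own conditions. Once one passes, and its mixture cuts like unlabeled protein at matched radii, she can start timing.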